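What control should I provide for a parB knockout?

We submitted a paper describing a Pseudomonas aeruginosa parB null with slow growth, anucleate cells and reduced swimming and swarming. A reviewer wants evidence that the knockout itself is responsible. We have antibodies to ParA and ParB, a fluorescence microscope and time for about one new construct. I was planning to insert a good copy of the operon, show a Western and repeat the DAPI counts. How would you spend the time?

Spend your construct on returning the locus to wild type. A single-crossover integrant can give convincing ParA and ParB bands while retaining both the motility and segregation defects, leaving you with no answer for the reviewer. Plasmid copies can fail too, and may overproduce protein even uninduced. Too much or too little of either partner disturbs partitioning, and a Western can miss small imbalances.

1. Clone the wild-type region spanning your lesion into a suicide vector with sacB. Select integrants and save one, expecting that it may still look mutant.

2. Counterselect on sucrose for the second crossover. Use PCR and sequencing to find a clone that has lost the vector, the duplication and the null allele. This revertant is your decisive strain.

3. Grow wild type, mutant, integrant and revertant in the same medium to the same phase. Expect roughly 2% anucleate cells in a mutant growing in rich broth. Stationary phase or minimal medium can each about double that.

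4. Count around 1,000 cells to show the defect and at least 5,000 to support full rescue. If you see no anucleate cells among N, give about 3/N as the 95% upper bound. Assay swimming and swarming individually, since better growth does not establish rescue.

5. Blot for both proteins and examine localization by immunofluorescence. Most growing wild-type cells have two to four symmetrically placed ParB foci.

A recovered revertant ties the phenotype to the replaced region, whatever the integrant does. A verified revertant that stays defective points toward a secondary mutation. Word your claim carefully, because reversion does not exclude effects on neighbors, and a parB null also loses ParA. Partial deletions retaining ParB's first 90 residues preserve ParA and can address that later.

The integrant's failure is an unexplained, unquantified observation from one allele in one background. Yours may improve partly, and other expression designs might work. Including it in the comparison will show how it behaves.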